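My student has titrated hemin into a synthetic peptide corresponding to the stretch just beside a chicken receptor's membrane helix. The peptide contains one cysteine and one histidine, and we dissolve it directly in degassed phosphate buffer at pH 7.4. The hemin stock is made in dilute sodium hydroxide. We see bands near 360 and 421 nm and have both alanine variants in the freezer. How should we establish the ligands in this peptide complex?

Most people would first read those bands as thiolate plus a nitrogen donor and then test the two variants, and that is right here. Extra preparations are warranted when a membrane fragment is held in detergent, which can sometimes change the ligands while heme stays bound. Your peptide and hemin are both in plain aqueous solution, so there is no detergent effect to investigate.

Titrate all three peptides under identical conditions, using fresh hemin and making sure the cysteine is reduced. Run the same additions into buffer alone so that you can recognize unbound hemin, and compare spectra with peptide in excess.

If histidine supplies the nitrogen, replacing it should weaken the 421 nm band and may leave a peak at 370–385 nm. Compare that carefully with your hemin control, since they can look alike. Replacing cysteine should remove the thiolate pattern, even if some binding persists. Use electron paramagnetic resonance to confirm the sulfur ligand. The variants alone cannot tell you whether one peptide molecule supplies both donors.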